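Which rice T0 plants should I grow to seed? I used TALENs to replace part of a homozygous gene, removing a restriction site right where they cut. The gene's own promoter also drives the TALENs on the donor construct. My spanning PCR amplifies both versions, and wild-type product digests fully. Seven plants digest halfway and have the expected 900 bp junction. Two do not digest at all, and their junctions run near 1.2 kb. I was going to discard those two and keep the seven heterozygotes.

Put those two at the front. Losing the site on both chromosomes suggests that the TALENs cut hard and early, which is probably what heritable replacement needs. The extra 300 bp could be end joining on one side of a real event.

Your seven may not be heterozygotes at all. With that shared promoter, recombined donor inserted elsewhere gives a perfect junction, and chimeric tissue can digest halfway. Give them leftover space.

This is a lightly tested rule, and two indels also resist digestion, so check about twelve selfed offspring per plant for replacement homozygotes.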